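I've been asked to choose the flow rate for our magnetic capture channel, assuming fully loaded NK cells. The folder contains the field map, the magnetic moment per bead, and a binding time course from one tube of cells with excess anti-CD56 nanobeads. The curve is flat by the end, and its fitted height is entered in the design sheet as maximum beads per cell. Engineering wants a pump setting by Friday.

Magnetic force scales with bead count, and so, roughly, does the fastest flow that still captures a cell. My answer therefore rests on that maximum, yet these cells never saw a second batch of beads. One incubation can stall near half capacity, perhaps because the minority of beads that bind well gets used up. I could be designing away half our throughput.

I'll request tubes taken through one to five rounds, each with a million cells in 100 µL of cold PBS/BSA. A round means 150,000 fresh beads per cell, 30 minutes at 4°C with occasional gentle mixing, a 10-minute spin at 300 × g, and discarding the liquid. After two washes and an iron assay, I'll use the count where loading stops climbing.

This effect isn't established for our beads, so I also want CD56-negative cells for background and one incubation matching the total dose and time. Until then, Friday's setting is provisional and applies to the existing labelling only. Any faster setting must come with the loading procedure that supports it.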